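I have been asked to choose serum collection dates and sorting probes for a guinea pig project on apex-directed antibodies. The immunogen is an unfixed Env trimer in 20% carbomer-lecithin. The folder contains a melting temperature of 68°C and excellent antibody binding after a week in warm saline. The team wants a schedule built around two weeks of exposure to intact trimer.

My schedule depends on survival in adjuvant, which neither measurement establishes. At 37°C, carbomer-lecithin can erase apex and CD4-binding-site binding together within three days, even for thermostable Env. I will first test our mixture at 0, 2, 6, 12, 24, 48 and 72 hours, expressing each signal as a percentage of its untreated starting response, with native gels alongside. If both collapse, I will propose cross-linking or saponin complexes, which leave about half after a week, and retest. Decay in vitro would not prove vaccine failure, but I could no longer assume prolonged exposure.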